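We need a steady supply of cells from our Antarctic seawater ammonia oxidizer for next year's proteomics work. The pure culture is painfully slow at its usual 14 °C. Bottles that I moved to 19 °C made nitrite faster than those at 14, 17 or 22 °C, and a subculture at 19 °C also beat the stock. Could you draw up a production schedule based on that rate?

A cold-adapted ammonia oxidizer can start fastest at an unsustainable temperature and still be slowing after its second passage. Your schedule could therefore promise harvests that never arrive. This is known from very little evidence, so test your strain.

Run triplicates at 14, 17, 19 and 22 °C for three passages or more, transferring 20% at 650 µM nitrite. Calculate slopes of ln(nitrite) against time, and drop temperatures that keep losing ground to 14 °C. Schedule production around the fastest steady rate, leaving your stock at 14 °C meanwhile.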